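In a fission yeast polarity mutant, the actin reporter Lifeact-GFP comes with a milder shape defect, even while actin patches stay dispersed. When one glutathione-degrading enzyme is also deleted, expect glutathione to narrow untagged cells to roughly wild-type width, but tagged cells to show no visible change. Imaging only tagged cells can therefore make you dismiss a working supplement, so measure shape in untagged cells.

This is not a like-for-like comparison, because it sets measured widths in untagged cells against the appearance of tagged ones. Lifeact can alter actin dynamics and may leave little to correct. Alternatively, glutathione may change the wall and septum in ways that are missed without measurement.

The enzyme also matters. With it intact, even untagged cells do not narrow, so include a deletion strain.

1. Prepare untagged wild type, the mutant, and the mutant lacking the enzyme. Include untreated controls for each, because the deletion alone corrects much of the defect.

2. Measure growth across twofold glutathione dilutions from 10.7 mM, for 66 hours at 27°C. Expect the deletion to strengthen rescue around 1–3 mM, whereas in otherwise normal cells it raises the dose needed as sole sulfur source about sevenfold. Intact glutathione is the likely active form, but healthier baseline growth or another metabolic route could also explain the stronger rescue.

3. For imaging, grow cells in liquid EMM2 with and without 1 mM glutathione for 16 hours at 30°C. Stain with calcofluor, and score width at the septum, septum shape and staining intensity separately in three biological replicates. Calculate rescue as untreated width minus treated width.

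4. Test the breakdown products in liquid and on agar, with a known auxotroph as a positive control. Cysteine rescues this mutant's growth in liquid but fails on agar, where it also fails for some true cysteine auxotrophs. Failure on plates therefore does not exclude nutrition. Likewise, losing growth rescue after deleting the importer shows only that uptake is needed.

If your conclusion depends on tagged cells, grow them alongside untagged cells, with and without supplement, and measure width identically in the deletion background. Estimate masking as untagged rescue minus tagged rescue, with a confidence interval, and if the reporter shifts the baseline or response, try phalloidin staining of untagged cells first.

These imaging patterns hold for glutathione in Schizosaccharomyces pombe hob3∆ at 30°C, with dug1 as the deleted enzyme gene. Check before relying on them with other mutants, reporters or supplements. The reporter remains useful for seeing large changes in actin patches, such as their restoration by the enzyme deletion.

By default, measure width in untagged cells, with and without the degrading enzyme, before concluding that a supplement leaves shape unchanged.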